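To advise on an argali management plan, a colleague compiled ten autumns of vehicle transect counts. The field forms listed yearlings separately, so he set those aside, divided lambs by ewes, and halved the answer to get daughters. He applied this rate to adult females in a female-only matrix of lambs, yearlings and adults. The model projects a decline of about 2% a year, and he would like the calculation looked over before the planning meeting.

Yearling wild sheep of both sexes are often recorded as ewes, in proportions that shift between surveys. Setting aside the recognized yearlings leaves the rest in the denominator. The resulting bias can take a few percentage points off annual growth, enough to account for this decline.

Recalculate each year as R = lambs / (ewes + all yearlings, whether female, male or unsexed). Then apply 0.5 × R to adult females plus twice the yearling females. Pooling without this second step would deepen the bias. The doubling stands in for yearling males and implies no breeding.

With lamb, yearling and adult survivals SL, SY and SA, and the following autumn's R, the top row becomes [R × SL, 0.5 × R × SY, 0.5 × R × SA]. This assumes that transects encounter both yearling sexes equally, and it leaves missed lambs uncorrected.

The bias in these particular counts is unknown. Where coverage was comparable, check female yearlings against half the previous year's lambs times survival. Repeated shortfalls would suggest mislabeling.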